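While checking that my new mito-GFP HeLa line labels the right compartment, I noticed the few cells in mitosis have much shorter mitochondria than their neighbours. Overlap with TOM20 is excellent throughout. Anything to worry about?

No, that is normal. Mitochondria fragment as cells enter mitosis, largely because CDK1/cyclin B activates DRP1, which helps share them between the daughters. The network reforms as the cells enter G1. Excellent TOM20 overlap shows that your GFP is in the right organelle, so go ahead and use the line.

If you later quantify morphology, two habits will help:

- Exclude mitotic cells or score them separately, using Hoechst to spot condensed chromosomes.
- Check the mitotic fraction after treatments, since mitotic arrest can look like a direct effect on fission.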